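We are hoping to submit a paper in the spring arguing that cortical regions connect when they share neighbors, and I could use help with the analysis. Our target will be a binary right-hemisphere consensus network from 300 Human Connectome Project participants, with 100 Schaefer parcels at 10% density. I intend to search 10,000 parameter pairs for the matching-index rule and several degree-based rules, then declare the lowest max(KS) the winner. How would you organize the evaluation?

Build it around whether the winner connects the correct parcels. Max(KS) only compares distributions, and on networks like yours a model can score very well while misplacing hubs and recovering under a tenth of the long edges. Winning your search would not establish the rule.

First, simulate 100 binary networks from each fitted model, holding nodes and edge count to your consensus, and record max(KS).

Second, and most important, report the Spearman correlation of simulated with empirical parcel degree. Add the percentage of real edges captured and the percentage of simulated edges that are spurious, for under 30, 30–90 and over 90 mm.

Third, give two controls the same fitting and evaluation: distance alone, and similarity on 20 random maps after five rounds of neighbor averaging.

Fourth, pair up your participants, using those 100 parcels at 10% density, to get reference values for max(KS), Jaccard overlap and degree correlation.

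Put all of this in the main figure. Draft the paper as a claim about distributions, and say that shared neighbors reproduce the connectome only if placement beats the controls and nears the participant values.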